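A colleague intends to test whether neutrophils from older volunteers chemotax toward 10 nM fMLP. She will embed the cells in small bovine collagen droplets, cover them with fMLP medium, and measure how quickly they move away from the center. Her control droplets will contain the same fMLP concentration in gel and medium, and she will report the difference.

**Review:** Her control itself drifts slightly outward, so the difference could conceal weak chemotaxis. That drift may be a real response to adsorbed attractant or a bias worth subtracting, and the matter remains open. She should report it separately and use those droplets to test speed against attractant-free ones. Direction should be judged against attractant-free droplets and reversed droplets, with fMLP only in the gel. Reversal is less distinct with fMLP. If her verdict changes with the control subtracted, she should claim chemotaxis only with consistent inward movement, and otherwise write "unresolved."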